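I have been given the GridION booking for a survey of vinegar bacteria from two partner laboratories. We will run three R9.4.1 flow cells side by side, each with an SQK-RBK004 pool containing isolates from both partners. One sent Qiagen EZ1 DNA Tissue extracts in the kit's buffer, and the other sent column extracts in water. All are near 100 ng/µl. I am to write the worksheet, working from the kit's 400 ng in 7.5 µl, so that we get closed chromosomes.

It is tempting to write 4 µl on every row, but I need to sort these by elution liquid first. Anything over 2 µl of EZ1 eluate is said to inhibit the rapid preparation, with sodium azide under suspicion. That would happen in the transposase tube, so using a GridION changes nothing. Equal masses could leave one partner's isolates short of reads in all three pools.

For each row I will divide 400 by the concentration, then cap the answer at 2 µl for EZ1 buffer or 7.5 µl for water. The column extracts get 4 µl plus 3.5 µl of nuclease-free water. The EZ1 extracts get 2 µl plus 5.5 µl, which supplies about 200 ng. Since chromosomes can close from around 125 ng, I see no reason to clean them up.

The cap is poorly documented, so I will use spare barcodes for 1, 2 and 4 µl of one EZ1 extract and a bead-cleaned aliquot. Afterwards I will look for at least 50× coverage on every barcode.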